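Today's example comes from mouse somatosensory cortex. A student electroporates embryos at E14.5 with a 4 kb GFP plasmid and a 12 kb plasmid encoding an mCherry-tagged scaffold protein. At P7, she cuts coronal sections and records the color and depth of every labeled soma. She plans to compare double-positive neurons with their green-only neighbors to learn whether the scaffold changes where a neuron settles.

Now, even if that scaffold does nothing, expect the green-only cells to lie deeper, perhaps by a few tens of micrometers, with plenty of overlap. You might have predicted the reverse: fewer copies of the big plasmid, earlier dilution, red confined to early-born neurons. But tissue seems to sieve DNA as a gel does. Small, supercoiled molecules reach older cells already leaving the ventricle. Big ones mostly enter cells at its surface, whose later-born progeny climb past the rest.

So she must repeat the experiment with matched mobility. She should lengthen the GFP plasmid to 12 kb with inert DNA, handle both stocks cold, and run them uncut to confirm similar supercoiling. Equal masses are then equimolar, and the total should stay at or below about 4 µg/µL. Adjusting molarity alone would leave the bias intact.

Penetration is inferred from expression in few brains, so she needs her own control. Two size-matched reporters should co-express, with no within-brain difference in distance from the pia. Only then should she test the scaffold against an equally long inactive construct, counting animals as replicates.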